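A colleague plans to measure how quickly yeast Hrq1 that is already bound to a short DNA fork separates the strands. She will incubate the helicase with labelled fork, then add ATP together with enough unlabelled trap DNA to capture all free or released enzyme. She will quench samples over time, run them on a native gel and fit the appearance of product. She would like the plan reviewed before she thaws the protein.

Mixing order is a concern when Hrq1 can rebind DNA during the reaction. In those multiple-turnover assays, preincubating with ATP and starting with a short fork gives about twice the plateau of the reverse order, so a low yield calls for trying both.

Her trap, however, makes this a single-turnover measurement of enzyme already on the fork. That requires loading the DNA first. Starting with DNA would bring a binding step into the time course and change what she measures. She should preload the fork and start with ATP plus trap, as planned.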